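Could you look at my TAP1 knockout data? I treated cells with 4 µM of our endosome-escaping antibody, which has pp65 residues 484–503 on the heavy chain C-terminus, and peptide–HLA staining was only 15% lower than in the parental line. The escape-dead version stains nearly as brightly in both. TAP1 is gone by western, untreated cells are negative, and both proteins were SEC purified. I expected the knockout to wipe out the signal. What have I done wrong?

The likely problem is that your construct ends at 503, so most of your signal never passes through the cytosol. The knockout and the escape-dead control agree on that bypass, so I wouldn't remake the line.

Assuming you're detecting the HLA-A2 epitope, residues 495–503, its C-terminal anchor is already free. With native sequence upstream, it can load surface A2 while still attached to the antibody, which SEC cannot prevent. TAP-deficient cells also retain some A2 that readily accepts outside peptide, as T2 cells do. Next come proteolysis in the medium or endosomes, and peptide released in the stock after SEC, since just 0.1% at your dose gives several nanomolar. Finally, if you use a secondary antibody, it may be detecting your cell-bound fusion, which untreated cells wouldn't reveal.

Incubate cells with both fusions at 4 µM for three hours at 4 °C, where uptake stops, so specific staining means surface loading. Check specificity by omitting the primary and by treating with the epitope-free antibody. If either stains, switch to a directly labelled primary. In the same experiment, add fusion to lightly fixed, quenched cells in your usual medium, and treat live cells with the flow-through of your stock from a 10 kDa spin filter. Active flow-through means free peptide, so repurify and freeze single-use aliquots. Signal on fixed cells with inactive flow-through points to intact fusion loading or extracellular cleavage, and going serum-free should reduce the latter. If all are negative while synthetic peptide loads the fixed cells, endosomal processing is likely, and suppression by about 100 nM bafilomycin would support that.

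To remove direct loading, rebuild both antibodies with pp65 480–516. The native tail blocks loading until the proteasome removes it. Use 13 to 16 residues after 503, because tails shorter than about seven can prevent presentation even after delivery. Expect staining after 18 hours at 37 °C, but none at 4 °C.

Then titrate both new proteins from 4 µM to about 50 nM on both lines. If background persists, use a two to four hour serum-free pulse, a wash and a six hour chase. Include total A2 staining and a peptide titration, because the lines may load differently. You want a dose where the signal needs escape activity and falls substantially without TAP1. If none appears, measure escape directly with split luciferase.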